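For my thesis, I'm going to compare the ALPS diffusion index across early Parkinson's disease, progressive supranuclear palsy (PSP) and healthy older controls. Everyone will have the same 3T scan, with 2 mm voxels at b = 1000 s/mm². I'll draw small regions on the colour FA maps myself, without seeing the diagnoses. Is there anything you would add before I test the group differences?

Add a second placement. Copy each map, black out voxels where the middle eigenvalue divided by the smallest exceeds 1.8, and redraw your regions outside them. Expect ALPS to drop by about 0.1 in controls and early Parkinson's, with FA barely changing, but to drop little in PSP. Your contrasts with PSP can therefore shrink, even with identical scanning.

Crossing fibres are only a candidate explanation, so inspect a few scans with a multi-fibre model. Present every contrast both ways, keeping the masked version as a sensitivity analysis unless left–right fibres concentrate in the excluded voxels.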